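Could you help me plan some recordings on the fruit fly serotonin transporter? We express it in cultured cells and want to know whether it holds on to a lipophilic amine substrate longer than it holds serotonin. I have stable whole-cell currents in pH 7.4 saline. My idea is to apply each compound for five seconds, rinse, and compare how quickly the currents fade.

Record both compounds at external pH 5.5 from the start, once you have confirmed that the fly transporter tolerates it. Lipophilic amines enter cells uncharged, then leak out and rebind, mimicking slow release. Acid only reduces this, so switch from nearly saturating substrate directly into a saturating blocker within 100 ms, and compare exponential fits. Verify that the blocker acts quickly on your transporter. Any lag behind serotonin may disappear entirely, and only a surviving lag suggests slower transporter kinetics. Findings vary between labs, so check buffer against blocker in your own cells.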